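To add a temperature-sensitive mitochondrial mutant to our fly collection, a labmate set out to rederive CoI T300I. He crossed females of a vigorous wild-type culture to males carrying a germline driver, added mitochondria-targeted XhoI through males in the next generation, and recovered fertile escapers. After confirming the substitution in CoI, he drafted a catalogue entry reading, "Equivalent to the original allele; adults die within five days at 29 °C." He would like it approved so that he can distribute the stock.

Approving this entry would promise a lethal phenotype from flies that are probably healthy at 29 °C. He has verified only one of the two mitochondrial sites involved. The original mutant also carried leucine 109 in CoIII, which has no evident cost alone. The prevailing residue, proline, suppresses T300I and occurs even in the w1118 that was genotyped.

His crossing direction matters here. All the mtDNA came from the wild-type females. Although the original donor was a driver stock, his driver entered through males and contributed none.

Before release, he should sequence the mitochondrial coding regions of the new line and the driver and compare them with the original haplotype. If the new line has proline, it should be catalogued as a suppressed version. If the driver matches and is homoplasmic for leucine, he can start again by crossing driver females to XhoI males and following that maternal line. Otherwise, he needs another matching donor.

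The entry can claim lethality once both sites are confirmed homoplasmic and a small heat test, alongside donor controls with the same nuclear background, bears it out.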